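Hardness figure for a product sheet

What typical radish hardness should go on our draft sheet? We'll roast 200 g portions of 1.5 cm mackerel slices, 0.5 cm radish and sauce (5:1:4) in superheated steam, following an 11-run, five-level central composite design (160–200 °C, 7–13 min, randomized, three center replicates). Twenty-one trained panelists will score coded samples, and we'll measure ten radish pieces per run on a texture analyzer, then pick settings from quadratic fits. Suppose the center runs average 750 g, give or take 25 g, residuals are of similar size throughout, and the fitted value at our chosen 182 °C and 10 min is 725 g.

The reliability of the fitted value depends first on where the chosen setting lies in the design. A quadratic can misrepresent radish softening, which tends to be rapid at first and then level off as pectin breaks down. However, 182 °C and 10 min is only 2 °C from the center, which was measured in three separate runs. The predicted drop from 750 to 725 g is about 3%, is in the expected direction, and is no larger than the run-to-run scatter. Misfit large enough to change the figure should have produced residuals well above 25 g, and none are apparent.

Choosing settings from the same data used for the fit can also make a prediction optimistic. That matters most at a poorly supported edge of the design. Here the standard error of the fitted mean is roughly 15 g, and the center runs anchor it directly, so any selection effect should be small.

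Individual radish pieces will vary with their position in the root and their contact with the sauce. Averaging ten pieces per run reduces that variation, so the 25 g scatter describes batch means, and single pieces may spread more widely. This would matter for acceptance limits, but it does not shift a typical value.

The draft sheet can give a typical radish hardness of about 725 g (roughly 7.1 N), with batch averages varying by around 25 g. It should state that this applies to 200 g portions of the 5:1:4 recipe with 0.5 cm radish, cooked at 182 °C for 10 min, and should give the probe, test speed, deformation and sample temperature used.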